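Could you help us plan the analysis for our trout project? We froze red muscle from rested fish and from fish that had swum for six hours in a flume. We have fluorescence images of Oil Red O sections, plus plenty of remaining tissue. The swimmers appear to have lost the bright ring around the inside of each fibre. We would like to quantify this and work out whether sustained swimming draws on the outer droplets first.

A ring like yours forms wherever dye fluorescence rises above the surrounding haze. With Oil Red O, it may include membrane lipids as well as droplets, while interior droplets may disappear into the background. If you cannot see those droplets at rest, you cannot see them being used. Depletion across the fibre can thus pass for loss of the ring alone, in fish after fish.

I would put your effort into remeasuring with BODIPY 493/503 before interpreting it.

1. Place rested and swum tissue side by side on each slide. Fix, mark fibre type and laminin with antibodies verified in trout, then stain with BODIPY for 20 minutes, protected from light.
2. Stain the next section with Oil Red O. What we know about this problem rests on a little human work, and this will show whether the dyes diverge in fish.
3. Photograph within about 24 hours to keep droplet counts reliable. Excite at 488 nm and document the collection window. You could use 570–650 nm, which lies beyond the green maximum but reportedly favours triglyceride.
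4. Split fibres into rim and core at both 2 and 5 µm, making sure small fibres retain a usable core.
5. Apply the same threshold to both groups. Report 100 × stained area / region area, droplets per unit area and droplet size.
6. Take 13 or more fibres per type from each fish, adjusting after repeated subsampling of a larger pilot.
7. Track identical fibres through serial sections, and check that the swimming effect is larger than their coefficient of variation, 100 × SD / mean.
8. Test whether the effect of swimming depends on region.

Should BODIPY reveal similar losses in core and rim, you have no case for preferential outer use. Should the rim still dominate, seek confirmation by electron microscopy, since neither dye is known to be unbiased. Meanwhile, call your observation reduced peripheral staining, with central loss unresolved.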